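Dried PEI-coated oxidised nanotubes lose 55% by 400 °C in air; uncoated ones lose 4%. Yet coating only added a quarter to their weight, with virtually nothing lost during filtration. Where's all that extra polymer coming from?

There almost certainly isn't any extra polymer, because the nanotubes are probably burning too. Adding a quarter to their weight makes the product 20% PEI, which would give at most about 23% loss including the tubes' own contribution. The remaining 32 points or so would be carbon oxidising early, perhaps promoted by the burning coating or by residual alkali salts, so the uncoated control isn't a valid blank.

To check, run CHN on well-washed, dried coated tubes, uncoated tubes and the same neat PEI. From their nitrogen percentages, PEI wt% = 100 × (coated − uncoated)/(PEI − uncoated), and a 20% loading should show roughly 6% nitrogen. You can also run all three by TGA under nitrogen to 600 °C, after a hold at 100 °C to remove the water and CO2 that PEI absorbs. Allowing for any char, you should get about 20% polymer, though bound PEI may char differently. Meanwhile, use the weighed gain as your loading, and the air TGA only as evidence of coating.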